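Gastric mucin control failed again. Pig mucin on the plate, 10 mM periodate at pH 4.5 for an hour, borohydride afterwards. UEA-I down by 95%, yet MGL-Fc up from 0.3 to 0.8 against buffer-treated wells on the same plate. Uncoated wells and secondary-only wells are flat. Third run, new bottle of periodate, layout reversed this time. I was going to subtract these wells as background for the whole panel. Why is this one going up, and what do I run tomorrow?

My best bet is that you're uncovering real MGL ligands. Periodate destroys the outer fucose that UEA-I needs, but spares 3-substituted GalNAc in the mucin core, which may become accessible as damaged outer sugars are lost. Leftover aldehydes or a stickier coat trapping the probe are the next suspects. Either way, don't subtract these wells from the panel.

Tomorrow, run these on treated and buffer-treated mucin:

1. Test MGL-Fc in calcium buffer, alone and with 50 mM GalNAc or glucose, and separately in 10 mM EDTA. Inhibition by GalNAc and EDTA, but not glucose, means real lectin binding.
2. Add an irrelevant Fc fusion at the same concentration. A rise here means stickiness, which secondary-only wells can miss.
3. Probe with VVA or HPA. A rise supports exposed GalNAc, although losing blood group A reactivity could hide it.
4. Repeat the reduction with fresh 50 mM borohydride for 30 minutes, then block with 1% glycine. If the increase disappears, it was aldehydes.

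If binding is real, drop periodate mucin as the MGL negative. Use each sample's own EDTA wells as background for your C-type lectins, confirmed by sugar competition. For a negative coat, use BSA, with GalNAc-BSA as the positive.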